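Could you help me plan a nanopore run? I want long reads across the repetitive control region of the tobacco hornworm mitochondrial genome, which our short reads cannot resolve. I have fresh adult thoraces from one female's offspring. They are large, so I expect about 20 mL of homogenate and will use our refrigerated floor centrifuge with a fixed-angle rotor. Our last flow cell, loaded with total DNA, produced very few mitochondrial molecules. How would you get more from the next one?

Above all, put a nuclear clearing spin between debris removal and mitochondrial collection, and keep its supernatant. Moth thorax leaves considerable nuclear DNA in suspension at 1,000 × g. If you follow convention and harvest next at around 6,000 × g, your pores will probably read as much nuclear DNA as before. Going directly to 13,000 × g would probably collect that DNA along with the mitochondria.

Here is how I would proceed, allowing 10 minutes at 4 °C per spin.

1. Disrupt the tissue with a Dounce in ice-cold 0.32 M sucrose, 1 mM EDTA and 10 mM Tris-HCl, pH 7.8. Hold back an unspun sample.
2. Sediment the cuticle at 1,000 × g and divide the liquid into four portions.
3. Spin one each at 2,000, 4,000, 6,000 and 8,000 × g. I would expect about 6,000 to work, with gentler spins separating poorly and the hardest costing you mitochondria. That expectation has limited support and applies to microfuge tubes. Your longer sedimentation path may shift the optimum, so tune with the tubes and fill volume you will actually use.
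4. Draw off each supernatant without touching the pellet and centrifuge it at 13,000 × g.
5. Extract the intermediate pellets, final pellets and unspun sample, pipetting gently to preserve length.
6. Quantify a mitochondrial target and a single-copy nuclear target by qPCR. Subtract the mitochondrial Ct from the nuclear Ct to obtain ΔCt. Your fold gain is E = 2^(ΔCt of pellet − ΔCt of unspun sample).
7. Take the final pellet with the greatest E that meets your kit's input requirement. Use a library preparation that opens circular molecules, such as a transposase kit.

With p as your previous mitochondrial share, Ep/(1 − p + Ep) estimates the new one. Count bases, since your read lengths vary. Run briefly to check the estimate before committing the flow cell, as the real gain may be smaller and most sequence may still be non-mitochondrial.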